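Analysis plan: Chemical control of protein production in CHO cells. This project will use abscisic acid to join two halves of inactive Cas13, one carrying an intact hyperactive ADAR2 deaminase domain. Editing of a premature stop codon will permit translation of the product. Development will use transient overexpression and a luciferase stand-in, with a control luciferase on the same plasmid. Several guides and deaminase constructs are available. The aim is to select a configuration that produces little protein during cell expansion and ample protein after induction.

The primary analysis will identify the source of uninduced signal before any guides are ranked. Abscisic acid controls recruitment, while the deaminase is active throughout. An abundant hyperactive domain can restore a reporter without a guide, so a guide screen alone could compare candidates that all share the same large background.

We will measure reporter alone (R), reporter with the deaminase-bearing half (A), A with targeting guide (G), the complete system with vehicle (D), and the complete system with inducer (L). Values will be normalized to the control luciferase at matched deaminase expression. A non-targeting version of G will test sequence dependence. A version of A with the deaminase fused to an unrelated protein will test whether Cas13 is dispensable.

Background will be divided into guide-independent editing (A−R), guide contribution (G−A), and uninduced reassembly (D−G). These terms will be reported as approximate because components can interact.

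The largest term will be addressed first. If (A−R)/(D−R) is large, we will compare wild-type, E488Q and E488Q/T490A domains and select the highest L/D that meets a production minimum fixed in advance. The double mutant is expected to increase both output and leak, so brightness alone will not qualify it. Reduced expression will be tested as an unproven additional remedy. A substantial G−A will prompt guide redesign, and a substantial D−G will prompt a new split site or dimerizer.

Spacer lengths and mismatch positions will then be tiled with and without inducer. Both 30- and 50-nucleotide spacers will be included, since shortening can cost induced editing.

Dynamic range will be reported as L/D, because L/R omits leak. Finalists will be confirmed by sequencing RT-PCR products, with editing defined as guanosine peak height divided by combined adenosine and guanosine heights.

Support for deaminase-dominated background is limited to transient overexpression with one reporter. We will therefore repeat the breakdown on the product transcript and in any stable, low-expression line.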